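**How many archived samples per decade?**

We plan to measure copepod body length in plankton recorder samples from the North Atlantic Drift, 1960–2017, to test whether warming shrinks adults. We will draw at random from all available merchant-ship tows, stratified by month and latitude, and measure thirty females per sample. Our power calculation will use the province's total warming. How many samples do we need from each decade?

**Best answer**

Your calculation assumes that a collection with no fixed sites represents the same region throughout. If its makeup alters over time, the trend is pulled toward the newly common members, and random subsampling faithfully inherits that pull.

Fly geneticists meet this with slow-growing wing cells, which for unknown reasons occupy more tissue in females. A female-heavy batch imitates a rescue, and measuring more larvae in the same proportions does not help.

For you, the mix of locations takes the place of the sex ratio. If later tows favour colder water, the temperature contrast you are budgeting for may be missing. You could find no shrinkage and wrongly declare the animals insensitive.

Expect that difficulty here. Even with latitude and month accounted for, Drift recorder locations cool while the province gains roughly 0.01–0.02°C a year. Shifting routes are probably responsible. Before choosing a number, fit month, centred latitude and year to one gridded temperature product, first for your candidate samples' cells and months and then for every cell and month. Compare the slopes and intervals. If they differ, refit on cells visited throughout the record. Should those show warming, draw from them and base your power calculation on their temperature change.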